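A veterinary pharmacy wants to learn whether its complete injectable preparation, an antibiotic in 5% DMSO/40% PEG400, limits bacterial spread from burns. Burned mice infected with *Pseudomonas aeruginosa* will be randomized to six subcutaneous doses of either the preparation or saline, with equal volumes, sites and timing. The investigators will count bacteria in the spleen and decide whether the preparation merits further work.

**1. When can this vehicle mislead?**

It misleads when a drug is compared with untreated mice, since repeated vehicle injections alone reduce bacterial spread and gut leak in infected, burned mice.

**2. Does that apply here?**

No. The question concerns the complete preparation, and the controls get equal saline. Any fluid benefit is shared, and any solvent benefit rightly counts toward the preparation.

**3. What should the investigators do?**

They should keep both groups as planned, compare log spleen counts, and advance the preparation if it clearly beats saline.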